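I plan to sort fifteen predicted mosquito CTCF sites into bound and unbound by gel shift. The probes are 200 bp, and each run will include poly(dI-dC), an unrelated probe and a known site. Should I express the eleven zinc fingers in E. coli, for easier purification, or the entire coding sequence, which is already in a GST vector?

Nonspecific binding is the usual fear, but your competitor and unrelated probe cover that. What matters more is that one option lets a part speak for the whole molecule. Adjoining regions can add contacts or steady a fold, so removing them can make a real interaction disappear. Some antibodies that neutralise HIV are poorly captured by an isolated subunit of its envelope, possibly because they prefer the assembled structure, and their target gets wrongly excluded.

Your fingers could likewise put real sites in the unbound column. In Drosophila, the isolated fingers miss some sites that full-length CTCF shifts, whether through lost contacts or poorer folding. For mosquito protein this is only a suspicion.

Choose the entire coding sequence. Bacteria make the fly version in active form, so yours is worth trying. Check that it is intact, and induce cooler if it degrades. Call a site unbound only if it stays unshifted throughout a full-length titration that shifts your known site. Should you want to use the fingers later, first compare both constructs at equal molarity, with a GST-only control, and until then regard their negatives as inconclusive.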